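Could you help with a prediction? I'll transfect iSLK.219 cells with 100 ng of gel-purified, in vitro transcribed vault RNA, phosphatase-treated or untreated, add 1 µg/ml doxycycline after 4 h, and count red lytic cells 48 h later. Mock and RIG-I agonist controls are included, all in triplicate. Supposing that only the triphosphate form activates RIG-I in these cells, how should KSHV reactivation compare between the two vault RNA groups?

You should see fewer red cells with untreated vault RNA than with phosphatase-treated RNA. The untreated group should shift towards the RIG-I agonist control, while the treated group should stay close to mock.

In vitro transcription leaves a 5′ triphosphate on the RNA. On your assumption, this form activates RIG-I, which signals through MAVS and IRF3 to induce interferon and antiviral genes. That response restricts KSHV lytic reactivation. Doxycycline induces RTA, which switches on the PAN promoter driving RFP, so weaker lytic activation appears as fewer red cells. Phosphatase removes the triphosphate, and with it the stimulus.

The timing suits this outcome. RIG-I signalling begins within hours of transfection, so the antiviral response will be developing as RTA accumulates and can act through most of the following 48 h.

One might wonder whether double-stranded transcription by-products could suppress reactivation in both groups through sensors that do not need a triphosphate, such as MDA5 or PKR. To erase the difference, they would have to be abundant enough to provoke a strong response on their own. Gel purification removes most of the longer products that those sensors favour, and any remainder should be shared by both groups. It is therefore unlikely to alter the comparison.

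The size of the reduction is harder to predict than its direction, since it depends on transfection efficiency and how strongly the vault RNA stimulates RIG-I. It need not match the dedicated agonist. Express the counts as a fraction of total cells, and expect reactivation to be highest, and similar, in the mock and phosphatase-treated wells, and lower with triphosphate vault RNA.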